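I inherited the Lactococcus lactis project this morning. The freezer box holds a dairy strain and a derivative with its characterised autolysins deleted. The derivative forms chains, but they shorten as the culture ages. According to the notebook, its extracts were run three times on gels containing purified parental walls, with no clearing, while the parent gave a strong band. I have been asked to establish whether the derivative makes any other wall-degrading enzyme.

Something may still be cutting those septa, so what does a blank lane tell me? Only that little wall material left the gel. A minor enzyme could nick a tightly cross-linked wall without freeing any of it. My main job is to make a substrate that falls apart after fewer cuts.

I want it in this same background. Borrowing another strain would change the wall in other ways, and the enzyme might barely digest it.

1. I will obtain or build a penicillin-binding protein mutant of our strain. The Enterococcus faecalis model is ΔponA ΔpbpF ΔpbpZ, but mine needs muropeptide analysis to confirm more monomers relative to oligomers.
2. I will harvest it at an OD600 near 0.3, then wash and autoclave the cells. Young walls may digest faster even if my enzyme appears late.
3. I will strip half with trichloroacetic acid and wash again. Losing wall polymers can abolish activity or improve it, so I need both halves.
4. Each half goes into its own gel at 0.2% weight/volume. Identically treated parental cells make two more gels.
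5. Every gel gets extracts and 20 µL of overnight supernatant from the parent and the autolysin mutant.
6. I will renature for 72 hours at 37°C in 25 mM Tris-HCl, pH 7.5, with 0.1% Triton, then stain with 1% methylene blue in 0.01% KOH.

If a band appears, I will send the matching slice of an ordinary gel for mass spectrometry, then delete and complement each candidate, including scarce ones. Finally, I will test purified protein on our native and stripped walls in solution.

Support for this approach is limited to one enterococcal enzyme, so my parental gels must show whether it helps here. If everything stays blank, I will write "not detected", since the enzyme might refold badly or need a partner.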